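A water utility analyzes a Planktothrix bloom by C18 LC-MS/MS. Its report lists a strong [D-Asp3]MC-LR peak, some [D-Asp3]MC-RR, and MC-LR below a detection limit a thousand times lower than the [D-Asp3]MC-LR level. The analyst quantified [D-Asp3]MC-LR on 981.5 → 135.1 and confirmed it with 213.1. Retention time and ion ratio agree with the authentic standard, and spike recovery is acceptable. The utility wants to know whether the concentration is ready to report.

The ions at 135.1 and 213.1 do not reveal which methyl a demethylated MC-LR has lost, so coeluting isomers can contribute to the same peak.

**Question 1. When does that distort a result?**

It matters when [D-Asp3]MC-LR is a minor component beside abundant MC-LR. Small amounts of isomers lacking an Adda backbone methyl can accompany the MC-LR and inflate the result without failing identity checks. One would then quantify on 539.3, qualify on 375.2, and watch 553.3 and 361.2 for the isomers.

**Question 2. Which fact decides this case?**

MC-LR is undetectable while the analyte is abundant. Assuming equal response, the fractional overestimate is the interferent amount divided by the analyte amount. These isomers occur as minor companions of MC-LR, and even an amount equal to its detection limit would add only a thousandth to this result.

**Question 3. What should the analyst do?**

The analyst should report the concentration from the existing 135.1 calibration, with 213.1 as confirmation and the usual quality controls. This sample gives no reason to reacquire the data on weaker fragments.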